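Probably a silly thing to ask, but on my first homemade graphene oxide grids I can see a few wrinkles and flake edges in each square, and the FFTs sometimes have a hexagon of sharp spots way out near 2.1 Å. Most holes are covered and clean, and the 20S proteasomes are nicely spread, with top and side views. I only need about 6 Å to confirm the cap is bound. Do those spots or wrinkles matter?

No, neither should matter here. Covered, clean holes with well spread particles in both top and side views are just what you want from graphene oxide, so go ahead and collect.

The hexagon is diffraction from the carbon lattice, which has a spacing of 2.13 Å. One set of six spots usually means a single sheet, while extra rotated sets mean overlapping or folded flakes. They lie far beyond the 6 Å you need, so there is no reason to mask or filter them. Wrinkles and flake edges are normal too, and only cost you a little usable area.

When choosing holes, skip those with heavy folds or obviously dark stacks of flakes, and keep any with just a wrinkle to one side. A pixel size of 1.2 to 1.5 Å, a total dose of 40 to 50 electrons per Å² and a defocus of 1 to 2.5 µm will do nicely. One or two thousand movies should be plenty if a reasonable fraction of the particles are capped. Fit the CTF out to about 4 Å, and expect the picker to find some creases and edges, which will drop out as streaky classes in 2D classification.

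Side views are the ones that show the cap, so make sure your picking catches them, and choose a box and mask for the fully capped length. A box of about 450 Å suits small caps such as PA28 or PA200, while a doubly capped 26S needs nearer 650 Å. You may well see the answer in the 2D averages within the first few hundred movies. Run the initial 3D classification in C1 to separate bare, singly capped and doubly capped particles, since imposing the core's symmetry would smear the cap or copy it onto an empty end.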